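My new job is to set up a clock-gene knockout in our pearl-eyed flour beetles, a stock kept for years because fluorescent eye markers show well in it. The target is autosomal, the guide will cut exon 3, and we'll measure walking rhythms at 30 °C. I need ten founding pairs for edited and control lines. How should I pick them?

Convenient eyes say nothing about clocks. Whatever this stock has picked up will show in my data as though I had caused it. I'm reminded of unnoticed Mycoplasma in cell cultures, which somehow turns drug-induced RNA smears into bands suggesting specific cleavage. My stowaway would be a mutation, weakening control rhythms and making the knockout look mild.

I have no evidence of one in these beetles. But white-eyed crickets can carry a period deletion that removes exon 2 and mimics a knockout, and sequencing that exon passes carriers as normal.

I'll therefore amplify my target, an adjacent exon and an unlinked control, logging persistent target blanks as possible genotypes. Besides normal sequence, every founder must show two copies by quantitative PCR: a ratio near 1 against a single-copy autosomal reference, where carriers should give 0.5.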